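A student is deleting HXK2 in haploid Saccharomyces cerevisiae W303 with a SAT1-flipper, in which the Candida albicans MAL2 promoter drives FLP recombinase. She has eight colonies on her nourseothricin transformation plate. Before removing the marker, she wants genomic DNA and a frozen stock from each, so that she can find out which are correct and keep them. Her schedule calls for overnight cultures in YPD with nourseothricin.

**1. Which part of her schedule should change, and why?**

She should replace the overnight cultures with selective plates. With this cassette integrated, S. cerevisiae grows poorly in nourseothricin broth, although it grows on agar containing the drug. A thin culture could leave her short of DNA or persuade her to discard a correct clone.

Leaving out the drug is risky too. The MAL2 promoter leaks in this yeast even on glucose, so cells that have excised the marker can accumulate. Such excision probably also explains the weak growth in broth, but that is untested. The growth problem is a qualitative observation in W303, with no reported size or dose dependence.

**2. How should she obtain her stocks and DNA?**

She streaks the candidates and the untransformed parent on YPD agar with 10 or 75 µg/mL nourseothricin, choosing a level that stops the parent while the candidates thrive. The 100 µg/mL used for natMX may not suit them.

After two to three days at 28–30 °C, she spreads one colony per clone over about 2 × 2 cm of fresh selective agar. One to two days later, judging by growth, she scrapes cells into 15% glycerol for −80 °C and into water for DNA extraction. Extra patches supply extra cells, and stocks are revived on selective agar. Any unavoidable liquid culture should be brief, in drug-free YPD, and regarded as possibly mixed.

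**3. How does she verify the clones and then remove the marker?**

She amplifies both junctions. Because a mixture also passes that test, she uses flanking primers to look for the shorter excision product. She can estimate retention by plating equal volumes and dividing the count on selective agar by the count on plain YPD.

For removal, she grows cells overnight in drug-free YP-maltose at 28 °C and plates on YP-maltose for three days. She then streaks colonies on YPD with and without 10 µg/mL nourseothricin and confirms the sensitive ones by PCR.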